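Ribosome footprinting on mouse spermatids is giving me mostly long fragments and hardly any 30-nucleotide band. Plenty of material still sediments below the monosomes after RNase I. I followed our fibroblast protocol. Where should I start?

Start with an RNase I titration, and extract RNA separately from the 80S peak and the lighter material. My best bet is that your long fragments come from stored mRNPs. Spermatids keep much of their mRNA repressed and coated with proteins such as YBX2, which can shield it, so true footprints are a smaller share than in fibroblasts.

Try 0.3, 1, 3 and 10 times your usual dose per µg of RNA for 45 minutes at room temperature. Include undigested and fibroblast controls, and run the RNA on a 15% urea gel. That should separate three causes:

1. If the 80S fraction gives footprints while the long fragments stay in lighter fractions, stored mRNPs are the likely source. A YBX2 blot would support that. Collect monosomes from a gradient, since cushions and spin columns can carry mRNPs along, and scale up the input.

2. If disomes persist and the 80S fragments shorten with more enzyme, you are underdigesting. Use the lowest dose that collapses the polysomes, keep salt near 150 mM and leave SUPERase-In out until you stop the reaction. Check the supplier too, because RNase I units differ greatly.

3. If the 80S peak shrinks as the dose rises, you are breaking ribosomes, and the long fragments are probably rRNA. Reduce the dose or try micrococcal nuclease with calcium or RNase T1, accepting poorer frame resolution. If even the undigested RNA is degraded, shorten the cell isolation or try flash-frozen testis.

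Cut out 26 to 34 nucleotides using markers even if you see no band, and sequence shallowly before committing more mice. Look for coding sequence enrichment and three-nucleotide periodicity. Size alone will mislead you here, because abundant pachytene piRNAs are also about 30 nucleotides long. You can recognize them by their 5′ U bias and mapping to piRNA clusters.

If gradient-purified monosomes still give poor libraries, immunoprecipitate ribosomes after digestion using RiboTag with a germline Cre.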